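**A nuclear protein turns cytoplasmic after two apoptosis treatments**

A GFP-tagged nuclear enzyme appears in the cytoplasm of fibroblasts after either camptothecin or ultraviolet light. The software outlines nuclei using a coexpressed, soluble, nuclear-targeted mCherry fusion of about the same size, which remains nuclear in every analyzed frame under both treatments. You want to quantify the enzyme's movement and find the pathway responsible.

Measure the enzyme's cytoplasmic fraction and compare each treatment with untreated replicates. Use C/(C+N), where C and N are integrated cytoplasmic and nuclear intensities after background subtraction.

Such shifts mislead when dying cells release soluble nuclear proteins generally, which can happen under one stimulus and not another. Here the similarly sized mercCherry-tagged marker stays nuclear in the same cells under both, so general release does not explain the movement. Proceed with inhibitors and knockdowns of candidate DNA damage pathways, checking whether the same perturbation blocks both responses.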